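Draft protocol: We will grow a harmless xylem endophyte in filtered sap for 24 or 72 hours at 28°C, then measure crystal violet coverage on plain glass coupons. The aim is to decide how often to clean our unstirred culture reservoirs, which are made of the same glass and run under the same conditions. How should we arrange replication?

Comments: These cells get their native fluid with a foreign surface. That misleads when the reading is taken to represent attachment in nature: xylem bacteria can form little biofilm in sap on bare glass, probably because the cellulose-rich vessel wall is absent. Your strain may well fall short of its capacity too. However, your decision concerns glass reservoirs, and whatever limits attachment to the coupons limits it there equally. A cellulose coating is unnecessary, so replicate the assay as drafted.

1. Start three independent cultures on separate days.
2. Give each its own uncoated coupons and cell-free blanks for both times.
3. Stain with 1% crystal violet for 25 minutes and wash three times.
4. Average at least ten fields per coupon, and compare times using cultures as the replicates.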